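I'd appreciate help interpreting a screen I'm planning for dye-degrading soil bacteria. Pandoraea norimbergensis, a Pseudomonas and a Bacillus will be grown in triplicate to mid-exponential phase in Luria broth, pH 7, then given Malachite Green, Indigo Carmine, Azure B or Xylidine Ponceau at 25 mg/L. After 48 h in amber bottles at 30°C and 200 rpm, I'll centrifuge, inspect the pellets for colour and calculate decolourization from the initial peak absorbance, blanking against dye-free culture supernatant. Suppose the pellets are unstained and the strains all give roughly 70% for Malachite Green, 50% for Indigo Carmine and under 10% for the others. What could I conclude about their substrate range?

Consider what each dye experiences in your bottles. It spends two days in warm, aerated broth that starts at pH 7 and probably drifts to roughly pH 8 to 9 as the bacteria consume amino acids and release ammonia. Amber glass limits photobleaching, and unstained pellets argue against much adsorption, but neither protects against reactions with the medium.

Malachite Green is continually attacked by water and hydroxide, forming its colourless carbinol. The equilibrium midpoint is near pH 7, and conversion takes hours, so half or more could fade within your incubation, with further loss as the pH rises. That is enough to account for your entire 70%. Indigo Carmine meets a steady supply of oxygen and is prone to oxidative cleavage, increasingly so in alkali. Its rate is harder to predict, but losses of tens of percent over 48 hours are plausible. Azure B and Xylidine Ponceau are much more stable under these conditions and should reach the cuvette largely intact.

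Your calculation credits all of this fading to the bacteria, because it compares against the initial absorbance and the blank contains no dye. Three different genera giving the same percentages, with losses confined to the two unstable dyes, is just what shared medium chemistry would produce.

You therefore couldn't conclude that Malachite Green or Indigo Carmine is a substrate for any strain. The likeliest reading is largely spontaneous fading of those two, with little or no activity against the other two under these conditions. Run each dye in sterile broth for the same 48 hours, both at pH 7 and at the pH the cultures reach, ideally alongside heated, cell-free spent medium. Buffering the cultures would make the comparison cleaner. Only loss beyond the matched controls should count as bacterial decolourization, and calling it degradation would need evidence of products, since both dyes can also be reduced to colourless forms.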